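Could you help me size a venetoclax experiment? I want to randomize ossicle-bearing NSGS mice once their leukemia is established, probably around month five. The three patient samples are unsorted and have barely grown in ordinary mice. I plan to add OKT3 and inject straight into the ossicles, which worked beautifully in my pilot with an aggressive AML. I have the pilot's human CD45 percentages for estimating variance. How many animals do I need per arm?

The usual approach is to borrow the pilot's variance, but that pilot may be falsely reassuring. Vigorous AML seems to suppress or outcompete T cells that survive OKT3. With your slow samples, local injection can let those cells cause graft-versus-host disease before randomization, while their CD45 signal passes for leukemia.

Switch to intravenous delivery, which seeds ossicles about equally well and needs no irradiation. Then run a new pilot with the intended samples.

1. Allow 4–8 weeks for ossicle formation.
2. Give leukocytes 1 µg OKT3 per million for 15–30 minutes, skip the wash, and inject 0.4–1.0 million per mouse.
3. Watch weight and condition, and bleed monthly. Score at least 1% human CD45-positive cells with CD33, CD34 or CD14 as engraftment. Score CD3 separately, intensifying welfare checks at 1%.
4. Examine individual ossicles at harvest, since blood can miss weak grafts.

Size the arms from that pilot's myeloid burden and take rate, allowing for samples that fail entirely. This advice rests on little evidence, and other groups report mixed outcomes, so verify T-cell control in the pilot too.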